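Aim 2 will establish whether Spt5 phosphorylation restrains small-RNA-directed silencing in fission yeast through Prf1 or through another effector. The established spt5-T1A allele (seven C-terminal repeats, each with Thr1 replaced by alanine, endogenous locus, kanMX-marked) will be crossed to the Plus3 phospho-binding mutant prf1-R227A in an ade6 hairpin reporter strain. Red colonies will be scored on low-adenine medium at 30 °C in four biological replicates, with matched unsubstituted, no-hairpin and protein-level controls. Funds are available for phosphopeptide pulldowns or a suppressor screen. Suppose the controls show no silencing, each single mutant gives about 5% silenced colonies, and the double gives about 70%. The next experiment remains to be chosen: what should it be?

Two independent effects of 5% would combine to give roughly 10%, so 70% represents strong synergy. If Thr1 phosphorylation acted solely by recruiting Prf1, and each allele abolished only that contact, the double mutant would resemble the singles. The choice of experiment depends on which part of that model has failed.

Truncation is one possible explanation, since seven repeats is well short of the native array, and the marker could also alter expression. Can the matched controls exclude a role for length in the double mutant? They show that seven repeats and the marker are tolerated while Thr1 and Prf1 are intact. Yet every strain carrying T1A also carries the truncation, so the 70% comes from three lesions together, and nothing measures the two intended ones alone. If the missing repeats provide a reserve that is needed only when both the phosphosites and the Plus3 pocket are altered, the controls and single mutants would look just as they do, even with phosphorylation and Prf1 in the same pathway. That is a possibility which only restoring the repeats can test. Pulldowns or a suppressor screen begun now would risk pursuing a second effector that is not there.

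The next experiment will therefore repeat the genetics with a synthesised eighteen-repeat T1A allele at the endogenous locus. All eight combinations of array length, Thr1 status and prf1 genotype will be scored in parallel, and the pathway assignment will rest on the native-length set. Epistasis there would support action through Prf1 and mark the synergy as dependent on shortening. Synergy at both lengths would justify looking for another effector, although it would not prove that one exists.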